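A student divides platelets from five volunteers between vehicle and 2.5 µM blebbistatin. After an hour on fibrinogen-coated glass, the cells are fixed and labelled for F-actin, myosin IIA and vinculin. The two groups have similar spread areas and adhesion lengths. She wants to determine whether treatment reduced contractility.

Question 1: Do similar dimensions exclude weaker contraction?

No. Mild myosin inhibition loosens molecular packing while largely sparing size and shape.

Question 2: What should she measure?

Using matched staining and acquisition, she should obtain STED measurements of myosin IIA cluster intensity and background-subtracted integrated actin intensity divided by bundle width. STORM with DBSCAN gives vinculin cluster area and density, calculated as localisations divided by cluster area.

Question 3: What would indicate inhibition?

She should expect dimmer myosin, lower actin intensity per width, and larger, sparser vinculin clusters. These signs are indirect and thinly documented, so microposts should confirm the force loss.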